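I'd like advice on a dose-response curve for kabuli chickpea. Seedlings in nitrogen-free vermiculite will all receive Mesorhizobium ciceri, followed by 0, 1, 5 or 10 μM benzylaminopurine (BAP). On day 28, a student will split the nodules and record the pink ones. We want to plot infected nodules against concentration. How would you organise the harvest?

Have your student section a random sample from every plant, pink structures included, and stain with 0.05% toluidine blue, pH 4.4. Large, dark purple cells indicate infection. BAP alone makes pseudonodules lacking those cells, and their mature centres are consistently pink, by inspection rather than measurement.

Grow uninoculated partners at every dose, including zero. If their sections are ambiguous, test whether their isolates nodulate sterile-grown chickpea.

Should pink structures prove uninfected, plot total count multiplied by infected fraction, noting that this estimator's reliability has yet to be shown.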